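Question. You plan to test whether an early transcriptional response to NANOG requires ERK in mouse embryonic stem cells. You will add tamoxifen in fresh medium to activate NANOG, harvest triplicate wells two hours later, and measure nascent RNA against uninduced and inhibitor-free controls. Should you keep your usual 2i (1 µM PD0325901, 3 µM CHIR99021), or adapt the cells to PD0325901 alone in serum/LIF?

Model answer. The design treats a drugged pathway as inactive. That misleads when enough activity remains during the assay to drive the response, which then appears independent.

In 2i, CHIR can bring phosphorylated ERK back from about 8 hours after feeding. Slow responses such as Nanog autorepression are therefore better tested with PD alone, with a time course to check for the rebound, since laboratories' results are mixed.

These cells, however, are harvested two hours after feeding, within the roughly four hours when phosphorylated ERK is undetectable. A later rebound cannot affect RNA already collected. Keep 2i and proceed as planned.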